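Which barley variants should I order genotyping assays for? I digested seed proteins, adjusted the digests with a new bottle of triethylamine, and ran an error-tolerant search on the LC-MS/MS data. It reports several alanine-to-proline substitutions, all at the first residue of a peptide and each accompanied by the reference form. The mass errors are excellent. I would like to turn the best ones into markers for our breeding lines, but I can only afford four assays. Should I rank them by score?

Best answer: Hold the order. Even new triethylamine can contain acetaldehyde, which condenses with peptide N-termini and adds 26.016 Da. That is exactly the alanine-to-proline difference, so neither score nor mass accuracy settles this.

Search again with that variable N-terminal modification. Then mix n-propylamine into your triethylamine solution at 7–9 mol% of the triethylamine, wait 20 minutes at room temperature, and use it on fresh digest. Run untreated-base and triethylamine-free portions alongside. Discard candidates seen only with untreated base, and consider assays for those present in all three.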